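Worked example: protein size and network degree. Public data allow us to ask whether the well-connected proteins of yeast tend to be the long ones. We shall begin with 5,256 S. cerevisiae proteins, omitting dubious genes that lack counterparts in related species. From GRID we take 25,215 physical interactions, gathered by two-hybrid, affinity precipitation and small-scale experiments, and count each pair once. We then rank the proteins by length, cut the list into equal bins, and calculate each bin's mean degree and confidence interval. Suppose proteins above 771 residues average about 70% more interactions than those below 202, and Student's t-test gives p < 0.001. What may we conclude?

First consider the strength of the result. The 25,215 pairs give a mean degree of about 2 × 25,215 / 5,256, or 9.6, so a 70% difference amounts to several extra partners per protein. Degree is strongly skewed, but with hundreds of proteins in each bin, the means are estimated well enough for the t-test to be a reasonable guide.

Next we should ask whether abundance could have produced the difference. Affinity precipitation recovers plentiful proteins more readily than scarce ones, so they tend to collect more recorded partners. For this to create our result, long proteins would have to be more abundant than short ones. In yeast the tendency runs the other way. Highly expressed proteins, such as ribosomal proteins, histones and many glycolytic enzymes, are mostly short or of moderate length, while many very long proteins are scarce. Abundance bias therefore favours the short bin and would, if anything, narrow the gap. Two-hybrid assays, meanwhile, express their fusions from plasmid promoters and depend little on native abundance. We can set this explanation aside.

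The direction of the result also makes structural sense. A protein of fewer than 202 residues usually has room for only one domain, whereas one above 771 can carry several, along with flexible regions containing short binding motifs. That offers a plausible mechanism, although our comparison does not test it. Nor does a difference between averages mean that every long protein is a hub.

We may conclude that length and connectivity are positively associated in this yeast network. The longest proteins have, on average, about 1.7 times as many recorded physical interactions as the shortest, a difference too large to attribute reasonably to chance.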